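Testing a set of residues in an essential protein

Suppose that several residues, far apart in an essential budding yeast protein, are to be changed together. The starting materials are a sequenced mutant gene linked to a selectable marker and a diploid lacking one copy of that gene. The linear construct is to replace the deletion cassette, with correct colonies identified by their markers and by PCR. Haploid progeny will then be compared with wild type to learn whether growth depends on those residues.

The spacing of the changes is what deserves attention, because the planned checks locate the marker without reading any of the altered codons. With CDC24, a fragment bearing dispersed substitutions can integrate, pass both checks and produce haploids that are wild type at one or both of the two most 5′ sites. This is known for one fragment design, and its reach to other genes is not established.

For any such allele, therefore, sequence the whole gene from genomic DNA of each final haploid and compare it with the construct. A substitution that is absent has not been tested.

When losses recur, the complete allele can be supplied on a centromeric plasmid. Sporulate the transformed diploid, recover haploids with both deletion and plasmid, and sequence these too. Wild type on the same vector serves as the control.

Why should changes disappear? The cause is unknown. Repair or recombination involving the wild-type chromosome is one possibility, and crossovers in leftover coding sequence at the deleted locus are another. The decision is the same under either explanation: read the allele first, and interpret growth afterwards.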